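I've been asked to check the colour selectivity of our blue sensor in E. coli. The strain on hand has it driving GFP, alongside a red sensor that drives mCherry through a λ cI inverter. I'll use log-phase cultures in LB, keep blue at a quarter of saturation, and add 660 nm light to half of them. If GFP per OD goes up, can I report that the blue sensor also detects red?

That inference assumes that the added light has only one route to my readout. But it also removes a repressor elsewhere in the cell, and lifting an unintended inhibition looks just like direct activation.

Following the red pathway through, I get high cI in the blue-only cultures and low cI once 660 nm is added. GFP could rise without the blue sensor absorbing a single red photon, and I'd be condemning a selective sensor. It's tempting to argue that the neighbour could only lower GFP by making mCherry, but that counts only the visible protein.

What I need to remember is that a cI inverter can suppress a circuit with no designed cI target while its own output is off. Whether this is stray DNA binding or something physiological is unknown.

So I'll repeat the comparison with the same red sensor minus the inverter, at identical intensities, and calculate background-corrected GFP per OD with red over that without. If the ratio is above one in the original strain and returns to about one in the control, I'll report crosstalk associated with the inverter. Only if the rise survives will I pursue red detection by the blue sensor.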